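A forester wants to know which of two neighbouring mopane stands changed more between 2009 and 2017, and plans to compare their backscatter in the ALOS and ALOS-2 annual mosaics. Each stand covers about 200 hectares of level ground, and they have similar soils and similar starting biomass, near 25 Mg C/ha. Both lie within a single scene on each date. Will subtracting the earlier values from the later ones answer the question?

**1. When does subtracting two annual mosaics give a misleading answer?**

It misleads when you need the absolute amount of change, or when you compare places imaged on different passes. Dry woodland mosaics can contain stripes along satellite paths, and successive sensors can differ by about 1 dB over stable trees. Both can resemble biomass change, and moisture correction alone can leave some of that false change behind. A regional change map therefore calls for cross-calibration and multi-year composites with anomalous years downweighted, checked against plain averaging.

**2. Does that problem affect this comparison?**

It does not, because the stands share a scene on both dates and the forester only wants to compare them. No path edge separates them, and similar neighbouring stands receive essentially the same offset. If each measured change in decibels equals the stand's own change plus a shared offset, subtracting one measured change from the other removes the offset, whatever its size or cause. Building composites to remove it would add work without altering that contrast.

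**3. What should the forester calculate and report?**

Outline the two stands, using identical boundaries in both years and leaving out mixed edge pixels. Convert the cross-polarised backscatter to linear power, and average it within each stand for each year. Convert the four means to decibels with 10 × log10(power). Then calculate the contrast as (A in 2017 − A in 2009) − (B in 2017 − B in 2009).

A negative contrast means that A lost backscatter relative to B, and a positive one means that it gained relative to B. Both stands start well below saturation, which sets in around 50–75 Mg C/ha, so backscatter is a useful guide to their biomass. Each stand's individual change still contains the offset, so the result is a relative one. The forester should go ahead with simple subtraction and report which stand fared better.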